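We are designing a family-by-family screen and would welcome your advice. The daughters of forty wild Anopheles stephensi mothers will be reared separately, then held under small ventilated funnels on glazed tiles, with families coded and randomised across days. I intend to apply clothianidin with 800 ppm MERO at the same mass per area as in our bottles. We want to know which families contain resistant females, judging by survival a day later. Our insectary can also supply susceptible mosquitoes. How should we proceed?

Set the dose with your susceptible mosquitoes before using any of the families. Under a funnel, the females are still standing on a glazed tile, where clothianidin with MERO is far less potent against An. stephensi than in a bottle. With your recipe, expect a gap of more than a hundredfold. Susceptible families could look resistant, and neither coding nor randomisation removes a bias that they all share.

First, raise MERO to 2000 ppm. This is the change with the largest effect, bringing the gap down to around tenfold. The calibration accounts for what is left.

Next, dissolve clothianidin in acetone containing that level of MERO, and dilute it over several orders of magnitude from a top concentration of 10 mg/ml, keeping the MERO constant. Coat each 15 × 15 cm tile with 1125 µl and leave it for 60 minutes. Every 1 mg/ml deposits 50 mg/m², so your series ends at 500 mg/m².

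Include an uncoated tile, an acetone tile and a MERO-only tile in every run. WHO's sublethal levels are 200–1500 ppm, so you need to see any deaths from the adjuvant itself.

Using the funnels intended for the screen, expose triplicate groups of 10 susceptible females per dose for 30 minutes. They should be 2–3 days old and never blood-fed. Supply 10% dextrose after 4 hours, and record mortality at 24 hours.

Repeat any run in which more than 20% of controls die. When 5–20% die, apply Abbott's formula by subtracting the control percentage from the test percentage, dividing by 100 minus the control percentage, and multiplying by 100.

Finally, fit a dose-response curve and read off the concentration that kills 99.9%. Twice that value is the first thing to try as a provisional discriminating dose. Run all forty coded families at that dose with 2000 ppm MERO, and shortlist those with survivors as your candidate resistant families.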